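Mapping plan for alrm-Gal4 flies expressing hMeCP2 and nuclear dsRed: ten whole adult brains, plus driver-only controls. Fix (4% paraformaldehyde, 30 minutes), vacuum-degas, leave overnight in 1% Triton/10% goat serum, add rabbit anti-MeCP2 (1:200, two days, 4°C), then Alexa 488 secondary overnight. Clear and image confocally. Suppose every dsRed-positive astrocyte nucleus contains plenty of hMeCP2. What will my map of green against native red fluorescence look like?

The main thing that could separate your two colours is access. Native dsRed needs no reagent to reach it, whereas green requires two antibodies to diffuse in, so poor penetration would leave deep nuclei red only. However, a fly brain is only roughly 200 µm thick, and your light fixation, degassing, overnight 1% Triton and two-day primary are well suited to it. Astrocyte nuclei are also fairly sparse and lie around the neuropil borders, so even abundant hMeCP2 is unlikely to soak up the antibody before it gets inside. The overnight secondary is the shorter step, but should dim the deepest nuclei somewhat at worst.

Clearing could weaken native dsRed if you use harsh solvents. It generally survives this fixation and an aqueous or glycerol-based mountant, so that is easily avoided.

Given your premise, expect green in essentially every red nucleus throughout the central brain and optic lobes, with no specific nuclear green in driver-only controls. Both channels will fade somewhat with depth, and their ratio will vary between cells, but you should not see a substantial red-only population.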